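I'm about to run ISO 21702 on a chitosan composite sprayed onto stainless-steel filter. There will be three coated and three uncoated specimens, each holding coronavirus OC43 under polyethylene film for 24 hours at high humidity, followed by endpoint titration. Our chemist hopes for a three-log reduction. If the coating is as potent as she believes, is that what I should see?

Quite possibly not. Your score is a difference from one reference, and nothing in the plan establishes that the reference is harmless. When a negative control has the very activity being measured, the treatment looks weak or even appears to work backwards. In certain leukaemia lines, for unknown reasons, the "inactive" counterpart of the kinase inhibitor IPA-3 kills more cells than the inhibitor does.

Your equivalent is the metal. Bare stainless-steel filter can lower recoverable OC43 by four to five logs over a wet day, while plastic loses less than one. If your filter behaves that way, expect a score near zero, or below it, even from a coating that meets your chemist's hopes. That would not show inactivity.

Add at least three empty sterile plastic dishes with identical inoculum, film, incubation and recovery, and harvest extra uncoated specimens at time zero. Report start minus plastic as decay, plastic minus bare as substrate activity, and bare minus coated as the standard result. Plastic minus coated describes the whole article, including exposed metal, and should be labelled nonstandard.

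If the steel proves active, leave 75 µL on 2.5 cm squares and on plastic until dry, about three hours in the safety cabinet. Provided that bare steel then matches plastic, the further drop on coated squares belongs to the coating.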